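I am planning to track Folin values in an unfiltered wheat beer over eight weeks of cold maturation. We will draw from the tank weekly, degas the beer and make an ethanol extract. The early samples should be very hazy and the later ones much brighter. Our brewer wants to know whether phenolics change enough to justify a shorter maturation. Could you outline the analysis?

Let the Folin reaction finish in the hazy extract before you filter anything. Then pass it through 0.22 μm Nylon 66 and read at 760 nm. Give standards and reagent blanks identical treatment, and prepare a beer blank without colour reagent.

The reason comes from fruit juice. In sea buckthorn, filtering or spinning the extract beforehand takes something like a fifth to a third off the reading, and during fermentation it hides much of the rise. That does not establish the same effect in beer, or prove the higher figures correct, but it is good reason to check before trusting a trend from clarified samples.

Divide extracts from your first, middle and last weeks. Assay one portion as above. Spin the other at 4000 rpm for 10 min, filter it and only then react it. Run both in triplicate and compare after blank correction. Agreement throughout would let you use the faster order on future batches, while lower clarified values would mean continuing to filter last. For this tank, react first for all eight weeks.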